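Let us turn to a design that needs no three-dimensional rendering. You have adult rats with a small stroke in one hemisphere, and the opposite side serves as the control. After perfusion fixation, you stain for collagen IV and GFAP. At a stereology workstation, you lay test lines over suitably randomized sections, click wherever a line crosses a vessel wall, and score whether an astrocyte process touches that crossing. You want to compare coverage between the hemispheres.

Ask yourself which crossings get a click. If collagen defines the wall, only stained walls count. Yet in rat brain prepared this way, the vessels wearing the thickest GFAP coats often show hardly any collagen IV, and pepsin does not reliably reveal them. Random sampling cannot rescue walls you never see. Your estimate tends to fall short, and pairing hemispheres offers no guarantee, because each side may lose a different share. Blocked antibody access might explain this, but that is untested.

So identify walls with an independent label, and make it pass two tests. It must continue through the GFAP coats, and it must preserve GFAP relative to standard fixation. In mice, tomato lectin can leave vessels unmarked, while fluorescent gelatin can diminish GFAP staining. A chilled fluorescent dextran–acrylamide cast is a reasonable candidate.

Mark crossings with GFAP hidden, then reveal it and apply one contact distance. Coverage is 100 times contacted crossings divided by all crossings. Because the evidence here is slim, also tally collagen-positive crossings separately and see how far the answer moves.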